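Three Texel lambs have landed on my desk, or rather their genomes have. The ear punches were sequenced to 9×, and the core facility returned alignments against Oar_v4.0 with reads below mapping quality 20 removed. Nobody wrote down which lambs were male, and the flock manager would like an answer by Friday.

I should expect a ewe's X-to-autosome ratio to be only about 0.74 on this assembly, and a ram's about 0.42, even at 9×. The human female threshold of 0.80 would miss an ordinary ewe.

I'll divide X reads per base by each autosome's, average the 26 ratios, and take 1.96 standard errors either side. Three lambs can't define clusters, so I'll use the provisional Oar_v4.0 limits: XX if the whole interval exceeds 0.65, XY if it lies under 0.50, and otherwise no call. A known ewe processed identically would be a useful check.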